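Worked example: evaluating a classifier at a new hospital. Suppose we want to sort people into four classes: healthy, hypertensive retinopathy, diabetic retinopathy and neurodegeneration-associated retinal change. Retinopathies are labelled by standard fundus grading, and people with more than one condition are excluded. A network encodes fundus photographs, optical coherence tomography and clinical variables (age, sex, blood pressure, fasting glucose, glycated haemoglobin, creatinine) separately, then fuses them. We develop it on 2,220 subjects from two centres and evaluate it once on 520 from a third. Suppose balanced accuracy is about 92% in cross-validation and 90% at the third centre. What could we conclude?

Your third centre played no part in development and was tested once, so it gives a fair estimate of transfer. With reasonably even classes, the 95% uncertainty is roughly three percentage points either way, so the two-point drop is unremarkable.

I would consider how much comes from blood pressure, glucose and glycated haemoglobin. They could contribute a lot, especially if your healthy group contains few people with hypertension or diabetes. However, they say little about healthy versus neurodegeneration-associated change. Identifying both retinopathies perfectly while guessing between the other two classes would give 75%, so age or imaging probably supplies more. Even heavy reliance on these variables would not invalidate the score, because they are intended inputs and the retinopathy labels come from fundus grading. It would only undermine a claim that imaging drives the performance, which would need a clinical-only comparison.

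Excluding mixed disease also makes the task easier than routine practice, where diabetes and hypertension often coexist, and this limits the population your estimate covers.

You can conclude that the combined model transferred well to this hospital, with about 90% balanced accuracy and little evident loss, among people with at most one of these conditions. Report per-class sensitivities alongside that figure.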